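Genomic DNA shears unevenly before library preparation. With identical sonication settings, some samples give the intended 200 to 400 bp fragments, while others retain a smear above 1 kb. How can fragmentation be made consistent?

The likeliest cause is variation in the starting DNA, since concentrated, viscous or partly dissolved samples shear poorly. Standardise the samples first, then check the sonicator.

- Dissolve the DNA fully, for example for an hour at 37 to 50 °C, and pipette until uniform. Quantify by fluorescence, then dilute everything to one concentration, such as 10 to 20 ng/µL, in low-EDTA TE.
- Use identical volumes in the manufacturer's recommended tubes, and spin down before and midway through shearing, because droplets on the walls escape fragmentation.
- Keep the water level, temperature and number of tubes constant, since all affect energy delivery. In a Bioruptor-type bath, start at 4 °C with 30 seconds on and 30 seconds off, sampling at 10, 20 and 30 cycles.
- Repurify stubborn samples with proteinase K and a bead or column cleanup, as residual protein and salt alter shearing.

To distinguish the causes, shear aliquots of one good and one bad sample in several positions and run them on a 1.5% gel. A smear that follows the sample implicates the DNA, whereas differences between identical aliquots implicate the tubes or instrument.

Rescue undersheared samples with three to five extra cycles at a time. Double-sided bead selection removes a remaining tail at some cost in yield. If variation persists, switch to focused acoustic shearing or enzymatic fragmentation.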